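One piece of a protein can do two jobs, so a mutation aimed at either may take out both. I have two examples from my reading.

ThsA is a bacterial defence enzyme that destroys the metabolite NAD+ when signalled. Mutating its sensor pocket ought to leave it quiet, yet in leaves such mutants can become more active and kill tissue. Possibly the sensor doubles as a brake.

The S94A mutation is meant to separate the gene regulator YAP from its partner TEAD, but it weakens association with SRF too. In mammary cells, responses that need SRF then vanish and get assigned to TEAD. Neither mutant does only what its label says.

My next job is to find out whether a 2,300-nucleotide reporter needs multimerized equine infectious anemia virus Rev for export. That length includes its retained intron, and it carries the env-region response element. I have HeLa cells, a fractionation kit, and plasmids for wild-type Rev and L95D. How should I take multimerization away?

L95D is labelled a multimerization mutant, so I should ask what else it loses. The known answer is nuclear localization, which I could not have guessed from a site so far from the localization signal. That is my equivalent of SRF. The error would run as it does for YAP, with activity lost, whereas ThsA gains it. I would see no export and declare multimers essential regardless of the truth.

I cannot deplete the partner, as one can with TEAD, because Rev's partner here is itself. Instead I will put an SV40 nuclear localization signal on the C-terminus of L95D, which partly restores localization without restoring self-association. Beside it I will run the milder, normally localized E109K, and stain for both. A short control transcript should stay active and a long one should suffer. Only a deficit clearly beyond the short control's will count as dependence, and because length matters, I will claim it for this reporter alone.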